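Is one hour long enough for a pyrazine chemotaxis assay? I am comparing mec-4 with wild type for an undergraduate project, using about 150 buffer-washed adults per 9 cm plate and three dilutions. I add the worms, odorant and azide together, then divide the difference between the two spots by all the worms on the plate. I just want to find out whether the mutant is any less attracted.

Go beyond 2 hours, but the more important change is when you add the pyrazine. Buffer washing makes mec-4 worms huddle for around 15 minutes. Your wild type sets off at once, while the mutants start later in a gradient that has already changed. Even a real defect could look bigger than it is. Neither extra time nor ignoring worms at the center makes that exposure equal.

Plate both strains without odorant or azide, draw off the buffer and allow 15 minutes. Once you see that they have separated, add 1 µL of pyrazine solution to one side and 1 µL of solvent to the other. Add 1 µL of 1 M azide to each 5 minutes afterward, so that worms are not caught before they can smell anything.

Give every plate, say, 135 minutes at 18–22°C. Count one microscope field per spot and use (odor − control)/(odor + control), since your denominator punishes slow worms. Report the share trapped too. These timings are practical experience with one allele, so pilot yours and lengthen everyone's wait if needed.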